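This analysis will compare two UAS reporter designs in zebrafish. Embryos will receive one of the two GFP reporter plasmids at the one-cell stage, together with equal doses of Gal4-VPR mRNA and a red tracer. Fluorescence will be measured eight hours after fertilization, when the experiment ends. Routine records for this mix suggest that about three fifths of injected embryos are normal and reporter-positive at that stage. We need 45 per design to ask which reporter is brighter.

The usable yield from a driver injection depends on how broadly and how long the driver is expressed. Gal4-VPR can kill nearly all embryos by day five when a ubiquitous promoter and Tol2 integration keep it in production. In that setting, the driver or its expression has to change. Here it is supplied as mRNA, which decays and cannot integrate, and measurement ends at eight hours. We will therefore keep Gal4-VPR and size the experiment in the ordinary way.

Dividing 45 by 0.6 gives 75 embryos, and a 20 percent margin makes 90 per design. We will split each of three clutches between the designs and use equal plasmid doses.

All embryos will be imaged with identical settings. We will record dead, deformed and tracer-negative embryos by group and exclude them. For the rest, we will subtract background and divide green by red fluorescence. We will compare the designs with clutch as a blocking factor, and report the difference with its confidence interval as a measure of early activation.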